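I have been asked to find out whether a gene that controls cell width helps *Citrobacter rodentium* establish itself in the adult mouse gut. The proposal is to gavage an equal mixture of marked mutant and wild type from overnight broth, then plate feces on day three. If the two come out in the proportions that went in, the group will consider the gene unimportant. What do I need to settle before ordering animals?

What catches my eye is that a shape mutant would be dosed only from overnight broth. In *Vibrio cholerae* given to infant mice, such a mutant can colonize almost normally from stationary phase while losing about 50-fold from exponential phase. Whether that carries over to *Citrobacter* in adults is unsettled, so I will treat it as something to exclude before we dismiss the gene.

That takes one more group of mice. Alongside the overnights, I will grow each strain separately to early exponential phase, starting with an OD600 of 0.2 to 0.3 as my target. I will mix the strains 1:1 within each phase, adjust both mixtures to our usual viable dose, and plate each input.

On day three, each mouse's index will be its fecal mutant-to-wild-type ratio divided by the ratio it received. I will calculate two geometric means and compare the groups with a Mann-Whitney U test. A clearly lower value from growing cells would mean the overnight dose conceals a defect. I am ordering two groups and writing both inocula into the proposal.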